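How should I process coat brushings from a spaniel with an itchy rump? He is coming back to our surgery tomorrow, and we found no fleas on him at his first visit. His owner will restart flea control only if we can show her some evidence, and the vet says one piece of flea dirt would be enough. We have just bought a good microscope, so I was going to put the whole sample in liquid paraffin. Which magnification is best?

Flea dirt is mainly dried blood, so water can spread a barely visible fragment into a conspicuous halo. In oil it stays tiny, which probably explains why microscopy misses more traces than wet paper does. Use ×40 total magnification, but mount only half your debris. Scatter the rest, without scabs, on white blotting paper and add three drops of water. After ten minutes' drying, tap it clean. One reddish halo, or one typical dark red particle on the slide, counts as positive. If only the paper shows anything, check him for bleeding scratches.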